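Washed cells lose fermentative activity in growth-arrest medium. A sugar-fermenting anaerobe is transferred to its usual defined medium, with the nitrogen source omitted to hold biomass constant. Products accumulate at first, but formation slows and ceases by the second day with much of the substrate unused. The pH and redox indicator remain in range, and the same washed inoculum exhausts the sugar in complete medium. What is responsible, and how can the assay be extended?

The likeliest cause is nitrogen starvation itself. Without nitrogen, cells struggle to replace transporters and enzymes. Ammonium also activates some glycolytic enzymes, though its role in the stall is unproven. The complete-medium control argues against serious washing damage or product inhibition.

I would first keep the nitrogen and limit sulfur instead. This suits Clostridium thermocellum, but pilot it in your organism. Omit sodium sulfate, replace other bulk sulfates with chlorides, and cut cysteine to 0.01 g/L. Deoxygenate carefully, without sulfide. Expect about one doubling, then measure from the plateau. Include lactate, subtract any released glucose from sugar consumed (in glucose equivalents), and report rates by interval, since they still decline.

If you stay with nitrogen omission, use five to ten times more cells, so that conversion finishes while they are still active, or try feeding 2 to 5% of the usual nitrogen daily. Feeding allows slight growth, so normalize rates to cell protein, since storage polysaccharide can distort optical density. Harvest in mid-exponential phase, and avoid arresting growth with chloramphenicol, which also prevents enzyme replacement.

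To check the cause, split a stalled suspension anaerobically. Give one part nitrogen, resuspend another in fresh nitrogen-free medium, and leave a third alone. Recovery only with nitrogen, especially before biomass rises, supports starvation. Recovery in fresh medium suggests another depleted component. If neither recovers, look for lysis or spores under the microscope and start feeding earlier next time.

Should biomass have to stay strictly constant from the start, run successive assays of 8 to 12 hours with fresh cells. For several days of steady activity at near-zero growth, a retentostat is the better tool.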